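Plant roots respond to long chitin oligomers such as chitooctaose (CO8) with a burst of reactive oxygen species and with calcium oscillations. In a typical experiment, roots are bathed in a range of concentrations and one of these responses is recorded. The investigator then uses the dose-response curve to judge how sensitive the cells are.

That curve can understate sensitivity, because root chitinases digest the stimulus. In Medicago, expect to lose about half within 10 minutes. Even rinsed tissue can keep secreting enzymes, so suppress digestion during the exposure itself. Treat roots with 1 mM acetazolamide for 30 minutes, then supply CO8 together with 1 mM acetazolamide. This inhibitor slows the loss, strengthens the oxidative burst, and makes calcium responses faster and more sensitive. Run a solvent-matched series alongside and report both curves, remembering that protection is incomplete.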